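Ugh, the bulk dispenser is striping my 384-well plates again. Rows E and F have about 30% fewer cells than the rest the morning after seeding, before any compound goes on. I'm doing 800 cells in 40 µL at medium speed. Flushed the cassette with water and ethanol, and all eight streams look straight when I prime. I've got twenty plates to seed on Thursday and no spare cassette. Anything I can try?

My best bet is that one cassette channel is underdelivering. On a standard eight-channel dispenser, each tip fills two adjacent rows of a 384-well plate, so E and F share the third. Worn tubing or a partial clog can cut the volume while the stream still looks straight.

To check, dispense the same programmed volume from each tip into preweighed tubes, aiming for about 1 mL each. If channel three is 30% light, you've found it. Then work through these in order:

- If the volume is low, clear any deposits first, since ethanol can fix protein in place. Backflush, soak in warm, cassette-compatible detergent for 20 to 30 minutes, and rinse thoroughly. Check that the inlet is submerged and the line has no kinks or bubbles.

- If it stays low, the tubing is probably stretched or flattened. Reseat the cassette, then recalibrate that channel with its tension screw if your model has one, or fit replacement tubing. Aim for within 5% of the others.

- If the volumes match, a partial blockage may be trapping cells, or that inlet may be drawing from a thinner part of the suspension. Clean as above, pass the cells through a 40 µm strainer, bundle the inlets at the same depth and keep the suspension gently mixed.

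Seed a test plate by Wednesday so you can count it before the real run. After sterilising, flush with sterile water and PBS, then prime with enough suspension to fill every line with cells.

If the stripe persists, take the third inlet out of the cell suspension and fill E and F with a multichannel pipette. That's 960 wells across twenty plates, which is manageable, though you should put controls in those rows to catch any offset. Make about 400 mL of suspension to cover the plates and priming, and rinse with PBS and water before any ethanol afterwards.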